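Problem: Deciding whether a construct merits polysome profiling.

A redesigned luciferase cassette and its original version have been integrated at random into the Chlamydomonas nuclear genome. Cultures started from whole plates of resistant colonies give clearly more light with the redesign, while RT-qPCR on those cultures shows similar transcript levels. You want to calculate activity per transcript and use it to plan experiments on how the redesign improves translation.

Secure the mRNA comparison first, because flat values from unscreened pools do not establish a translational effect. Such pools are often mostly non-expressers, although the expressing fraction, f, ranges from under 5% to about 80%. A working model gives signal as f × m + b, where m is the expressers' mean level and b is background. When b dominates, RNA ratios approach one however many colonies you combine. A sensitive luciferase assay suffers less, so activity per transcript can mislead.

1. Pick about 160 colonies at random per cassette into 200 µL TAP in 96-well plates, and grow them for three days.
2. Read luciferase, subtract the untransformed parent's value, and divide by chlorophyll fluorescence (excitation 440 nm, emission 680 nm). Record the fraction above background.
3. If few express, roughly a third or less, keep each cassette's top five. Finding five positives takes about 5/f colonies, so enlarge both screens equally if either falls short. If most express in both, enrichment may be unnecessary.
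4. Expand the clones individually and assay them again, as expression can disappear quickly.
5. Combine equal cell numbers and prepare DNase-treated RNA. Each pool is one biological sample, so repeat with independent transformations or extract clones separately.
6. Calculate ΔCq = transgene Cq − reference Cq, then ΔΔCq = redesign ΔCq − original ΔCq. The fold change is 2^(−ΔΔCq).
7. Scrape together each cassette's remaining colonies, grow them overnight, and measure luciferase.

Report the expressing fraction and unselected activity beside the fold change, which describes top expressers and omits clones making RNA without active protein.

The evidence behind this advice is narrow and labs differ, so treat 160 and five as starting points. Check amplification against parental and no-reverse-transcriptase controls, then compare RNA and activity in the same cultures. If they rise in proportion, transcript abundance can explain the gain. If activity still outruns well-measured RNA, translation becomes worth testing.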